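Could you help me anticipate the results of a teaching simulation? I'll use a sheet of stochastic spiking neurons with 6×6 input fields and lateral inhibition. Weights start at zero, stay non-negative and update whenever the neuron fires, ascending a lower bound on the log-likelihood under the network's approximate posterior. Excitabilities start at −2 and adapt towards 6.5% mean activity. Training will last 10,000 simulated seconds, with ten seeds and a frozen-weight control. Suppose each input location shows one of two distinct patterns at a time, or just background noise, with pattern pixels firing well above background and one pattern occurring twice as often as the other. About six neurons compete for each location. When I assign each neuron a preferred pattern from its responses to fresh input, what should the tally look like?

I'll start with what each learning rule wants. With zero weights, neurons initially fire by chance, and each spike moves a neuron's weights towards the input then present. Small differences grow, while lateral inhibition makes neighbours divide the inputs between them. The identical starting weights don't worry me, because stochastic firing breaks the symmetry and adaptive excitability recruits any neuron that stays quiet.

Likelihood learning alone could represent the common pattern with a single neuron that fires twice as much. Here, though, every neuron is pushed towards the same 6.5% activity, so the network has to express frequency through the number of neurons assigned. Six neurons have a combined activity budget of about 39%. Dividing it two to one gives 26% and 13%, or four neurons and two.

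Could background capture some of them? If patterns were present much less than roughly 39% of the time, neurons would have to fire during noise to meet their targets, and some might remain weakly tuned. But background has no repeatable structure, the patterns stand well above it, and nothing given suggests they are that scarce. Some firing during noise would not change a tuned neuron's preference anyway.

I also wonder about local optima. With only six competitors, early chance specialisation can leave a three-to-three or five-to-one split that is slow to rearrange. I expect that to scatter individual locations without removing the overall advantage of the common pattern.

My expected tally is therefore about two-thirds of neurons preferring the common pattern and one-third the rare one, typically four and two per location, with the ratio clearer when pooled across seeds. Both groups should average near 6.5% activity per neuron. The control with weights frozen at zero should reach the same activity without real selectivity, so forced assignments there should split about evenly.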